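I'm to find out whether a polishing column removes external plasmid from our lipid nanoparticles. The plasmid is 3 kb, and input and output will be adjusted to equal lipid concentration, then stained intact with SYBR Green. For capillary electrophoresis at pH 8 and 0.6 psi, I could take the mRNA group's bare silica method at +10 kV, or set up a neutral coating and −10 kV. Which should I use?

The obvious worry is that dilution on the column will look like removal, but matching lipid concentrations deals with that.

What bothers me more is that I'd recognise the impurity only by its migration, with plenty of a related, fluorescent material present. If two things migrate together, one can vanish while their shared signal persists. In assays of lipid attachment to the protein LC3B, a soluble intermediate can occupy the product's gel position, giving a band with no product in it.

For me, the false contribution would come from the stained particles. Normal polarity separates them from free mRNA, but puts them on top of free plasmid. I'd integrate a large "free DNA" peak after polishing, and might reject a column that worked.

So I'll use the second method, which is known to bring free plasmid out well ahead, though only in a few formulations. I'll rinse with dynamic neutral coating for a minute instead of NaOH to suppress electroosmotic flow, then apply −10 kV with 0.6 psi forward. If I use a 40 cm capillary with 30 cm to the detector, I expect DNA around 2–3 minutes and particles from about 4. I'll confirm the early peak with a plasmid spike, then compare input and output against matrix-matched standards.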